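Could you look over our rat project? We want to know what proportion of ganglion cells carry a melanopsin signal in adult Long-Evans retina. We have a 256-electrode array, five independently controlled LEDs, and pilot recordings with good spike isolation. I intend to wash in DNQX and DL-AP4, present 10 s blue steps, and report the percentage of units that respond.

Keep that stage, but put a second classifier ahead of it. In mice, blockade alone misses around two thirds of putative ipRGCs, probably because their melanopsin currents are too small to evoke spikes unaided.

First, design two spectra that differ in melanopsin excitation but are equivalent for each rat cone opsin. Both must transiently saturate rods. Calculate the available contrast beforehand, since rat M opsin lies spectrally close to melanopsin.

After 90 minutes of dark adaptation, alternate the spectra in drug-free medium, giving ten 10 s presentations each with 80 s dark gaps. Accept units whose late or post-stimulus firing favors the melanopsin-rich light (p < 0.0025) with no comparable gain in the first 0.5 s.

Then run your blockade and count everything that passes either test. They pick out nearly separate populations, so requiring agreement would discard most candidates.

Call these cells putative. Even the mouse evidence is mixed, and it may not transfer to rats. Check that onset responses match across the population, and estimate false positives in melanopsin-deficient tissue if available.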